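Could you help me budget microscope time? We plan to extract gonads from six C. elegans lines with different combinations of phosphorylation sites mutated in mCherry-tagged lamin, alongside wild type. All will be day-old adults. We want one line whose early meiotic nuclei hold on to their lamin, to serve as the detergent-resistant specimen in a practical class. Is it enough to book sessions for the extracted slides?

Sorting mutants by one vigorous treatment often overlooks the intermediate ones, since a remnant of activity can give nearly full output. Cells with very little of the receptor US28 still signal strongly, probably for that reason. Among your lines, some may likewise extract normally despite lacking the usual meiotic shift of lamin from rim to interior, as happens with a two-site mutant.

That would matter if you meant to declare those sites unimportant. You only want a specimen that resists detergent, however, and a line that washes out is no use to you, whatever else is wrong with it.

Book for the extracted slides. Give each line five minutes in 0.5% Triton X-100 and ten in 2% formaldehyde, image within a day, and choose the one that most consistently keeps its meiotic rims.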